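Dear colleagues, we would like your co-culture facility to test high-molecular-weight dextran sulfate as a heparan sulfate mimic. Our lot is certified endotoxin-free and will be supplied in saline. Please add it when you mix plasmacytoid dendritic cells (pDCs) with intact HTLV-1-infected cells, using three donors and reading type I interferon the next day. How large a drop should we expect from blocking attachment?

Endotoxin is the first thing people ask about with a polysaccharide, and your certificate deals with that. We would look instead at the pairing of a long, repeatedly charged molecule with a target that lies within a surface matrix. Particles there may be protected from competition, while the molecule can settle across two surfaces and hold them together.

Your virions lie in the infected cells' biofilm, and dextran sulfate could connect that layer to pDCs, whose response depends on contact. Interferon might therefore go up. You could mistake this for direct immune stimulation by the polymer, or for a sign of increased infection.

We can't promise a drop at all. Heparin, another sulfated chain, increases pDC contacts and interferon when added to intact HTLV-1-infected cells at 50 U/mL, without a detectable change in transmission. Bridging is only the probable reason, and the evidence is limited, so for dextran sulfate an increase is a suspicion to be tested.

We propose a dose series within each donor, using 20,000 cells of each type. We would count conjugates by imaging flow cytometry at 4–5 hours, measure interferon at 20–24 hours, and assess transmission separately with reporter T cells. The envelope's receptor-binding domain would serve as the inhibition control, and a soluble TLR7 agonist, with and without polymer, would test pDC responsiveness. If conjugates and interferon both climb while the agonist response holds steady, read that as support for adhesion.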